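Must a bigger loss do more harm? Take mice with a viral infection. Depleting their CD4 T cells can lower survival, as can depleting their CD8 cells, yet animals lacking both may survive almost normally. Perhaps the unopposed subset injures them; we don't know.

Now shorten a protein step by step. Activity disappears, and then sometimes partly returns once an entire region has gone. Possibly the half-removed region was jamming the rest. These cases needn't share a mechanism, but in both, stopping halfway gives too gloomy a picture.

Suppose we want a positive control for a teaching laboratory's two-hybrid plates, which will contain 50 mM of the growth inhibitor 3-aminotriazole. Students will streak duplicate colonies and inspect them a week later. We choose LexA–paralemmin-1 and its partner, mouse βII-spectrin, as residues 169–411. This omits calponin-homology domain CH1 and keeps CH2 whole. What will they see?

Notice that we have removed something and stopped where the diagram looked tidy. Whenever the material we keep can inhibit, that stopping place may conceal most of the activity.

Our unopposed subset, our half-removed region, is the first helix of CH2. You couldn't deduce that from the mice; it's a fact about spectrin, probably explained by masking. So expect little or no growth, and a class wrongly blaming its plates.

Unlike the protein I began with, this one needs a cut into a domain. Taking off CH1 leaves a weak interaction, and taking off sixteen more residues makes it strong. Use 185–411, which tolerates 100 mM in the LexA system. Before class, try it beside 169–411 and an empty prey vector across 0–200 mM, and confirm clear growth on your own 50 mM plates.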